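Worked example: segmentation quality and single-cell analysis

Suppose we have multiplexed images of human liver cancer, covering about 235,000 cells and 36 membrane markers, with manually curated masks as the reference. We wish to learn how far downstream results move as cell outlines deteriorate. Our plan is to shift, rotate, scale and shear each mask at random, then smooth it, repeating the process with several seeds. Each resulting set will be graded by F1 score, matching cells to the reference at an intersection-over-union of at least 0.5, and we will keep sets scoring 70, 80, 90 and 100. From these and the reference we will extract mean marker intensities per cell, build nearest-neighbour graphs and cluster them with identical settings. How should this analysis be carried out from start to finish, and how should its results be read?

F1 counts matched cells, giving the same credit to an overlap of 0.51 as to a perfect outline. A round cell shifted by a quarter of its diameter still passes, as does one shrunk to just over half its area. Membrane signal lies at the boundary, so either change can lose much of a cell's own signal, and the shift also imports its neighbour's.

A set scoring 100 can therefore have substantially altered expression profiles. Because every mask is perturbed, these errors can affect the whole dataset, and having 235,000 cells will not repair individual measurements.

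The analysis should proceed as follows:

1. Generate the perturbed sets, retaining cell identities and resolving overlapping masks consistently.
2. Record F1 alongside the distribution of per-cell overlaps and F1 at stricter thresholds, such as 0.75 and 0.9.
3. Extract, transform and cluster intensities identically for every set.
4. Compare each set with the reference using marker correlations, shared nearest neighbours, adjusted Rand index and cell-type assignments, reporting lost cells separately.
5. Recluster the untouched reference with different seeds to measure clustering variability alone.

Expect neighbourhoods and clusters to differ already at F1 = 100 and to diverge further towards 70, with closely related subtypes suffering before major lineages. Use the curated masks as the zero-error point, and read any loss at 100 beyond seed variability as boundary error that the score missed.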